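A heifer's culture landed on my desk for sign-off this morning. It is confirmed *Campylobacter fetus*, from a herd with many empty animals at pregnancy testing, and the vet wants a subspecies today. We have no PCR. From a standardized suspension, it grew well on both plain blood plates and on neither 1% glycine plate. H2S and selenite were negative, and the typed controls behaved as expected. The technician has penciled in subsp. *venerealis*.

Do I need more glycine levels? They matter when an isolate grows at 1%, because *venerealis* can tolerate up to 1.1% and be mistaken for *fetus*. In that case I would want growth above 1.1% before accepting *fetus*.

This one already fails at 1%, while the plain plates show that the inoculum was viable. Stronger plates would tell me nothing new, and both negative reactions agree with the ordinary reading. I will sign it off as presumptive classical subsp. *venerealis*, state the concentrations used, and send it for the usual genetic confirmation.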